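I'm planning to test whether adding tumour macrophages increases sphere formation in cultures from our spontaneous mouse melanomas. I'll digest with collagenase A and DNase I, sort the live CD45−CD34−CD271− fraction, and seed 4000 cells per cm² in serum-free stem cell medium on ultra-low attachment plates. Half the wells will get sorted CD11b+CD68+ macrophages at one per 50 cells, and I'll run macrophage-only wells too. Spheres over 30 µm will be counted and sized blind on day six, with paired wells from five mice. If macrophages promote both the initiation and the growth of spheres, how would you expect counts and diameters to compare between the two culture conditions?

Let me take the two effects in turn. More initiation means more tumour cells founding spheres, which raises the count. Faster growth means more cells per sphere by day six, which raises diameter, though modestly, since doubling the volume adds only about 26%. Could the macrophages themselves inflate either measure? At 80 per cm², they could make only a handful of clumps or add a little bulk, and your macrophage-only wells would reveal any clumping. So, comparing paired wells within each mouse, I'd expect the cultures with macrophages to have both more spheres and larger diameters, with few or no spheres from macrophages alone.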